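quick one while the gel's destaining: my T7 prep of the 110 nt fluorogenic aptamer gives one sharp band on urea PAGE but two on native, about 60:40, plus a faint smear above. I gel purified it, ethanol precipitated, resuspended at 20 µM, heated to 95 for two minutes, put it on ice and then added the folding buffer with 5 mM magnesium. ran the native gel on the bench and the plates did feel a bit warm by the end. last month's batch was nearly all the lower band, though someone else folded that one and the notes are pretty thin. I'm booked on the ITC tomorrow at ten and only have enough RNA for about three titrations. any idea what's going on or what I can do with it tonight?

The upper band is probably dimer, with larger multimers in the smear, from folding at 20 µM. A misfolded monomer trapped by adding magnesium on ice comes next, then a warm gel artefact. The sharp urea band says the RNA is intact, so try refolding.

1. Dilute a little to 1 to 2 µM in magnesium-free buffer. Heat at 90 °C for two minutes, ice for five, add magnesium to 5 mM and incubate at 37 °C for 20 minutes. Slow cool a second aliquot from 65 °C after adding magnesium. Include potassium if it's a quadruplex aptamer.
2. Run equal masses beside your current stock in the cold room, with magnesium in the gel and buffer. Include a 20 µM sample refolded identically. Improvement only on dilution means dimer, improvement at both concentrations means misfolding, and a clean original stock implicates the gel. Stain with the fluorogen first to see which band binds.
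3. Refold the bulk the best way, spin concentrate gently and don't reheat. Dialyse overnight at 4 °C and make up the ligand in the dialysate, matching any DMSO.

Recheck on a gel first thing. If it's still mixed, run one titration with n floating before committing the rest. An inert fraction mainly lowers n, leaving Kd and enthalpy usable if the syringe ligand concentration is accurate.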